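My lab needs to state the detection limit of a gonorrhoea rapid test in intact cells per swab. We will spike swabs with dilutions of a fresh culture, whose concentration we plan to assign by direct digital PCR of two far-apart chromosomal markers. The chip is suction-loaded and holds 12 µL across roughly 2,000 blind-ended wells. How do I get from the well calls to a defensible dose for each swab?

Your well calls reflect what was physically joined when the sample was divided up. A whole cell carries both markers into one well, whereas fragmented DNA usually delivers just one. Gonococci can lyse in alkaline PCR reagents, so making up the reaction in a tube can erase cells from the count. Your swabs would then receive more cells than you thought, and the rapid test would look more sensitive than it is. Rushing the premix only cuts the exposure short.

The decisive step is to trap the cells before the reagents arrive, so that a bursting cell keeps its markers together.

1. Test that your chip takes successive additions without washout. If it cannot, switch chips or validate rapid premixing over a series of hold times.
2. Make a dilution in fresh Graver-Wade medium with around 250 colony-forming units in 2.5 µL, and pull that volume into the chip on its own.
3. Pull in 8 µL of separately prepared reagents, comprising 5 µL of 2x master mix plus primers, probes and water.
4. Add oil straight away, and start cycling with a 10-minute hold at 95°C.
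5. Find the proportions of wells without marker A (qA), without B (qB) and without either (q0). Then ln[q0/(qA × qB)] gives cells per well, allowing for coincidences. Aim for about 0.1.
6. Multiply by the well count and dilution factor, and divide by the volume of suspension in those wells. Each swab's dose is this stock concentration times the spiked volume, divided by its fold dilution.

Before quoting a limit, plate a dilution series and run culture supernatant (1,000 × g, 15 minutes). Expect few doubles in the supernatant and similar singles in both supernatant and suspension. Surplus singles in the suspension point to handling damage. Include a quickly premixed chip too, since the size of its bias has to be measured for your reagents.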